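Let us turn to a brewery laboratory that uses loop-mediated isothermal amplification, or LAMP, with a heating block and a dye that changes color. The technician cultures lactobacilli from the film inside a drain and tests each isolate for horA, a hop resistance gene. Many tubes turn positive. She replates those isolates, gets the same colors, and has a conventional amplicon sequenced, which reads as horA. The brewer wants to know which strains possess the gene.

A color change, like a band on a gel, is an endpoint. A little template and a great deal of template can finish looking alike. Signals a thousandfold or even a millionfold below a carrier's can follow an isolate through several platings, and sequencing only tells you what was amplified. To assign the gene to the cells, you must show that there is enough for every genome to have one.

So send the DNA for qPCR of horA and a single-copy chromosomal gene, in replicate, with a known carrier, a noncarrier and an extraction blank. Convert each Cq to copies using quantified standards, and divide horA copies by chromosomal copies. About one supports carriage, and a plasmid may give more. One in a thousand or fewer is a trace. If you land between, examine individual colonies for mixture or gene loss.

How often traces mislead has been little studied, so check representative genomes. With only a few positives, go straight there, and look for horA in recognizable flanking DNA at chromosomal depth or higher.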